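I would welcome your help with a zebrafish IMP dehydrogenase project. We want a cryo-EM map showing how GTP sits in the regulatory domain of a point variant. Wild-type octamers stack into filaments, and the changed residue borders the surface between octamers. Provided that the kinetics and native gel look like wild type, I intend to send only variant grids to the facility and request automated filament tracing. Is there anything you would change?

Send wild type too, and have the facility take a few micrographs of both proteins before anyone chooses a picker. Match their concentration and buffer, prepare each with and without GTP, and use the freezing and imaging conditions intended for the full run. Check for precipitate once the nucleotide is in.

My concern comes from a different enzyme. Human cystathionine beta-synthase P422L can resemble wild type in oligomeric state, activity and activation, yet its ligand-free grids contain just dimers and the odd tetramer. If weakened contacts between building blocks are to blame, a substitution bordering your octamer interface might do the same. Location will not tell you, though, since that enzyme's Q526K interface variant still forms filaments without ligand.

Should only your wild type show filaments, automated tracing would skip the variant's free octamers. I would start with blob picking at octamer dimensions and a box 1.5–2 times the longest axis. Include a larger pick for two stacked octamers, and leave helical symmetry off. Hold the tracing request until you see filaments in the variant's own GTP sample.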